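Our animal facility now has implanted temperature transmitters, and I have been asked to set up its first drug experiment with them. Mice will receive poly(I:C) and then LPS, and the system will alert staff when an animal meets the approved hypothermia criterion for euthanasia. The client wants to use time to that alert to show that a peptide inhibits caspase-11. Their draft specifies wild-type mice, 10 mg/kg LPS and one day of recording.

Telemetry will time the collapse precisely, but it can't tell me which pathway caused it. At this dose, primed mice may need TLR4 as well as caspase-11 to go into fatal shock, so a peptide blocking either could silence the alarm. Above all, I must choose a challenge that also overwhelms mice without TLR4.

First, I'll fix the injections. Both are intraperitoneal, with 10 mg/kg poly(I:C) preceding ultrapure *E. coli* O111:B4 LPS by seven hours. I'll specify PBS, as insulin in Opti-MEM brings on hypoglycemic shock that itself relies on TLR4 and complement.

Second, implanted wild-type, *Tlr4*−/− and *Casp11*−/− mice will be primed and given a range of doses near 25 mg/kg. Support for that value is slim, so I must check it with our animals and LPS lot. I'll adopt the lowest dose that dependably takes *Tlr4*−/− mice to the endpoint and verify that *Casp11*−/− mice remain better off. Cleaner separation at a gentler dose won't change my choice. If nothing meets both requirements, I'll tell the client this endpoint can't single out caspase-11.

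Third, recording will continue beyond 48 hours. One day captures wild-type deaths but can miss those in *Tlr4*−/− mice.

Fourth, I'll budget for modest protection. Perhaps a quarter of *Casp11*−/− mice will recover, and a selective peptide shouldn't outperform concurrent knockouts. Comparing 25% survival with none needs around 25–30 animals per arm for 80% power, so I'll base a log-rank calculation on pilot alert times and keep the full temperature traces.

Fifth, wild-type and *Tlr4*−/− cohorts will each get peptide, vehicle or, if available, an inactive analog. TLR4 still accelerates collapse, making benefit in its absence the crucial evidence. Binding or enzyme assays must follow, since blocking gasdermin D could look the same.

Caspase-11 will explain only part of the lethality, and I won't reuse these settings for LPS-primed, unprimed or infected mice.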